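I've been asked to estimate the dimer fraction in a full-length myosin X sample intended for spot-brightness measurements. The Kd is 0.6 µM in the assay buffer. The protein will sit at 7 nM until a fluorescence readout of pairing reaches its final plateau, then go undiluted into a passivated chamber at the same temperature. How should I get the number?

A weak complex at imaging concentration makes me ask about its history, since association can lag behind a sudden dilution. Myosin X loaded directly after a drop from 10 µM gives plenty of runs where equilibrium suggests almost none, probably thanks to dimers left over from the stock.

That requires a sample that is still relaxing when observed. This one will have reached its plateau, and loading changes neither concentration nor temperature. No excess of dimers remains to be carried in.

So the standard formula applies. With C = 7 nM and Kd = 600 nM, free monomer is (Kd/4)(√(1 + 8C/Kd) − 1), or about 6.84 nM. I'll report that roughly 2% of chains are in dimers, and we can load as planned.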